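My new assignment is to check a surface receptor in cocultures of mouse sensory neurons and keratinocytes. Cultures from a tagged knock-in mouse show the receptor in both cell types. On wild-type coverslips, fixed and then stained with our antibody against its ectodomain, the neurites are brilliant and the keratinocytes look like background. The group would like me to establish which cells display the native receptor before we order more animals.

The step that matters most is putting the primary on living cells before any fixative touches them. Brilliant neurites do not validate a negative in keratinocytes. With fly Basigin, conventional fixation leaves neurons stainable and epidermis blank, and our knock-in hints at something similar.

I will try 1:100 antibody in detergent-free saline for 15 minutes at room temperature, rinse with PBS for 3 minutes three times, and promptly fix in 4% paraformaldehyde for 18 minutes. Washing, permeabilization, blocking, counterstains and secondary all come afterward.

I am borrowing from qualitative experience with a single rat antibody, which also reportedly needs Tween-20 rather than Triton X-100. I will therefore cross live-first and fixed-first staining with both detergents, starting Tween-20 at 0.3%. No-primary coverslips and matched exposures will define background, and the keratinocytes will guide my dilution.

Any new signal should agree with the tag and disappear on knockdown. I will be wary of puncta, since antibody can cluster live receptors. A continued blank would leave internal or inaccessible receptor untested.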